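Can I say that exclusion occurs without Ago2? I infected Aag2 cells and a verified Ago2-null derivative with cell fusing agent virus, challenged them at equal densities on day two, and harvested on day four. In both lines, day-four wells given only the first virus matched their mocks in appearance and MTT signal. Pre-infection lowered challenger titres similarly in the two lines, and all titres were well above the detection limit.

**Best answer:** Yes. This comparison misleads when the first virus sickens cells lacking RNA interference, because their poor virus output can conceal the loss of real exclusion. Your microscopy and MTT readings show that both lines were still healthy on harvest day, so that explanation does not apply.

Go ahead and calculate log10(challenge-only titre / pre-infected titre) for each line, and report it with its uncertainty and the viability readings. Clear suppression in a healthy knockout supports saying that Ago2 is not required for this virus pair under your conditions.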